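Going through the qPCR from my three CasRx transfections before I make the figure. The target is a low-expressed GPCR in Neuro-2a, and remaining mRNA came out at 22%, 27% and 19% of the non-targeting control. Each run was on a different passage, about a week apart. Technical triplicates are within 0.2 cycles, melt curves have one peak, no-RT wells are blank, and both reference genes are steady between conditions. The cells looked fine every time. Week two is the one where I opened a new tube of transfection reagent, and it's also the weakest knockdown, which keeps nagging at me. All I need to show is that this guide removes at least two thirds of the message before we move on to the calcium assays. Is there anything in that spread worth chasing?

No, there's nothing there worth chasing. You have 78%, 73% and 81% knockdown in three independent transfections, and every one clears your two-thirds requirement.

The gap between your best and worst runs is only about half a qPCR cycle, and week two is about 0.3 cycles from week one. That's ordinary variation for transfections on different passages, especially with a low-expressed target. One of the three had to be the weakest, and its coinciding with the new tube isn't evidence of a reagent problem. Your replicates, melt curves, no-RT wells and reference genes already cover the checks I'd want, so keep all three runs and carry on using the tube.

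For the figure, plot the three values as individual points, each normalized to its own non-targeting control, with the mean and standard deviation. That comes to 23 ± 4% remaining, with n = 3 transfections. If you want a P value, run a paired test on the delta Ct values, since the normalized controls are all 100% and have no variance.

The legend could read, "CasRx reduced target mRNA by 77% on average (range 73 to 81%) relative to a non-targeting guide in three independent transfections." Then go ahead with the calcium assays.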